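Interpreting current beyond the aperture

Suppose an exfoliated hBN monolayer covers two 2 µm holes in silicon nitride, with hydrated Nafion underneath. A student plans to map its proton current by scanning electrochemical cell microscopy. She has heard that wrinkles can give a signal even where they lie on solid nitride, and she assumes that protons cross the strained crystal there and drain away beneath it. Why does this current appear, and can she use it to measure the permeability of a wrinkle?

Some wrinkles connected to a hole do carry proton current out over the nitride, and they can extend into the map of the next hole. The student's explanation is a likely one: protons may cross the crystal and follow a water-filled cavity under the wrinkle to the Nafion. They could also enter through small cracks or move along the wet outer surface. The signal alone therefore does not measure permeation through intact crystal beneath the pipette.

The procedure is the same for any of these routes. After coating with Nafion, record an atomic force micrograph that includes both holes. Lay it over the current map, and follow each supported signal above the noise to see whether a wrinkle links it to either hole. Investigate leakage or damage where there is no link.

Only then select the blank, using flat supported crystal clear of wrinkles and rims. An average over the entire support would include wrinkle current and overstate the background. The student should report the supported wrinkle currents separately, with no mechanism or permeability attached.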